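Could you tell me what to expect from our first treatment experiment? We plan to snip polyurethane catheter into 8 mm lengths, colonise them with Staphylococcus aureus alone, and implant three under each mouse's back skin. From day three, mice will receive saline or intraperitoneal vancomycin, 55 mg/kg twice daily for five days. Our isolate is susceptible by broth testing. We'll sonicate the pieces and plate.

Most people would ask about resistance, but your susceptibility test answers that. I'm more interested in the route from where you deliver the agent to where its target lives. When something obstructs that route, even a generous dose can look feeble, because the target experiences only what gets through.

Biochemists meet this when modifying the inward face of a membrane protein. An abundant reagent can seem to inhibit only partly, until enough detergent opens the membrane and reveals the full effect.

Your obstruction will develop inside the mouse. The pieces carry no flow, and their lumens fill with host tissue and immune cells, which probably keep vancomycin out. Sonication then releases the protected bacteria onto your plates. Expect treated counts closer to the saline counts than they should be, possibly indistinguishable, which would tempt you to call the biofilm tolerant.

To give an active antibiotic a fair test, slit each length along its axis before adding bacteria. Lay it in the tunnel with the opened lumen downward, directly on the tissue, and check for flipping or overlap before closing. Prepare the saline group identically. A reduction is then more likely, but the evidence is thin and responses vary, so run a small pilot first.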